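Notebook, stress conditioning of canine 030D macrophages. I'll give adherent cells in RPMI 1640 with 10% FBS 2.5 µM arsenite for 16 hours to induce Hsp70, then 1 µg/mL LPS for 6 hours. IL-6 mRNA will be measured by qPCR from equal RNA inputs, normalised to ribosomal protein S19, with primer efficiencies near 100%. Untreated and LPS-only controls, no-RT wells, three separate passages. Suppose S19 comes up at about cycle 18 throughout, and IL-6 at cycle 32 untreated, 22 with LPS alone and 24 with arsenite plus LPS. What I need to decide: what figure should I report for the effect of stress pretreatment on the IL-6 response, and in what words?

With efficiencies near 100%, each extra cycle means half as much starting template. Subtracting S19 gives IL-6 ΔCt values of 14 untreated, 4 with LPS alone and 6 with arsenite plus LPS. LPS therefore induces IL-6 about 1,000-fold, compared with about 250-fold after pretreatment. The ΔΔCt between the two LPS groups is 2, a fourfold difference.

Arsenite is toxic at sufficient doses, so could this just reflect dying cells? Cell loss alone would not do it, because I am using equal RNA inputs and normalising to S19. The remaining cells would have to be broadly impaired. However, 2.5 µM is a mild exposure, well below the tens to hundreds of micromolar used for acute stress. S19 is unchanged, giving no sign of general mRNA degradation, and the cells still mount a roughly 250-fold induction. These are not direct viability measurements, but together they make general toxicity an unlikely explanation for the fourfold drop.

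The figure to report is a 75% reduction. I will calculate ΔΔCt separately for each passage, do the statistics on those values and give the variation across the three.

My wording will be: “Pretreatment with 2.5 µM arsenite for 16 hours reduced LPS-induced IL-6 mRNA in 030D macrophages by approximately 75%, to one quarter of the level with LPS alone, measured after 6 hours of stimulation and normalised to S19.”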